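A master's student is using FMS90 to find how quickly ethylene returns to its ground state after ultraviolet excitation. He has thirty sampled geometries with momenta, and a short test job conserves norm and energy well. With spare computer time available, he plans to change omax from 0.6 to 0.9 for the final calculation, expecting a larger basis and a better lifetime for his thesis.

**Question 1. Will the change deliver the better basis he expects?**

It probably will not, because FMS90 applies omax twice. Once a child has been propagated back to the time spawning mode began, it must satisfy |S(child, existing)| < omax, where S denotes overlap. Raising the value does loosen this condition. At the spawning point, however, the child must also satisfy |S(parent, child)| > omax. A useful child with a parent overlap of 0.75 would pass that test at 0.6 and fail at 0.9. Going down to 0.1 loses children through the redundancy condition instead. Either extreme can lengthen the apparent lifetime, and norm and energy can be conserved perfectly well with those children missing.

**Question 2. What should he run instead?**

He should choose omax between 0.4 and 0.6 and report that lifetime. His spare time is best spent repeating the same thirty initial conditions elsewhere in that interval. If the populations disagree, he should count accepted spawns and determine which condition refused the rest, varying the two separately if he can modify the source.

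He also needs to choose csthresh carefully, since it can matter more than omax. He should plot coupling magnitudes from a few low-threshold pilots and set it to catch each peak as it begins. This parameter does converge as it is lowered. He should hold poptospawn at 0.01 or less to avoid trapping population, use the standard optimized widths, and leave the time step, regularization and overlap screening near their defaults.

**Question 3. If the curves agree, is the lifetime correct?**

Agreement shows only that the lifetime is stable against this setting. The recommended interval is empirical and rests on few systems, which is why he checks it for his own molecule. Testing accuracy calls for exact quantum dynamics, perhaps on an affordable reduced model.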